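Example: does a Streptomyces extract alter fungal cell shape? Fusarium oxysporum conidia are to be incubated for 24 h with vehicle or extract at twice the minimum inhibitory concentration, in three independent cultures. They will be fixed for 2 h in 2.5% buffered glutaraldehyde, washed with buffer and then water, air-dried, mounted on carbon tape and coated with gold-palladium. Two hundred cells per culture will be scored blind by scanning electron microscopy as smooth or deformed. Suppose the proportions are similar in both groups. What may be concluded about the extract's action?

The obvious reading is that the extract stops growth without changing cell shape, perhaps by acting on something other than the wall or membrane. The dose is inhibitory, the cultures are replicated and the scoring is blind.

That reading requires the preparation to preserve the shapes the cells had in culture. Here, however, they are air-dried straight from water. As water evaporates, its high surface tension wrinkles and flattens hydrated cells, and glutaraldehyde does not stiffen them enough to prevent this. The vehicle group is especially vulnerable, because in growth medium its conidia will have produced thin-walled germ tubes and hyphae by 24 h.

Does treating both groups alike cancel the problem? It does not, because drying produces the very feature being scored. A cell collapsed by the extract and a healthy cell collapsed by drying both count as deformed. Both groups are likely to score high, leaving little room for a real difference to appear. Only if the controls proved mostly smooth and plump would similar proportions argue against gross damage.

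The experiment should be repeated with a graded ethanol series followed by critical-point drying or hexamethyldisilazane, including freshly harvested conidia as a reference for ungerminated cells. Wet mounts would show their shape before any drying.

As it stands, the result is inconclusive about the extract's action, since drying damage could have hidden a real change in shape.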